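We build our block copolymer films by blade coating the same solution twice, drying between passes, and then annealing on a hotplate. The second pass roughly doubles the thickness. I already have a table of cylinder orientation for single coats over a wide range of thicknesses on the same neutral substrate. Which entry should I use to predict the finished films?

Start with the entry for one coat's thickness. Doubling indicates that your first layer survives, and each layer apparently orders before the boundary heals. That orientation can persist through long annealing, so the total-thickness entry may mislead you. If one thin coat gives vertical cylinders, provisionally expect two to register and fuse vertically. Buried boundaries can behave differently, and the evidence is limited to PS-b-PMMA, so verify this. Quench stacks and equally thick single coats after roughly 5, 60, 300 and 1200 seconds, then compare cross-sections. Persistent differences suggest kinetic trapping.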